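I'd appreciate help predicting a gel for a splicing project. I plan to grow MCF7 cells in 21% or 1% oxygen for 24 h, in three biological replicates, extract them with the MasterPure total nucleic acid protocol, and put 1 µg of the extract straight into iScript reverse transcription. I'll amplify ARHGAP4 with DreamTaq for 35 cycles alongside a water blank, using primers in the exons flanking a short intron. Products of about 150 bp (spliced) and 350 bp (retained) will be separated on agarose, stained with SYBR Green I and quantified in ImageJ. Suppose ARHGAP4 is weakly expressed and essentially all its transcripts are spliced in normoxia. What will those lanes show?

Expect a prominent 350 bp band in the normoxic lanes, alongside a 150 bp band that may well be weaker, even though the transcripts are essentially all spliced.

The total nucleic acid protocol recovers genomic DNA along with RNA, and you have no DNase step. The genomic template gives exactly the same product as a retained intron. If roughly a quarter to half of your microgram is DNA, that supplies tens of thousands of gene copies to the reverse transcription reaction. Even a small aliquot will amplify readily in 35 cycles, and for a weakly expressed gene these copies can rival or outnumber the cDNA. The water blank will stay clean because the DNA comes from the samples.

ImageJ would therefore report substantial false retention. The hypoxic lanes will carry this background too, and a change in expression alone could shift the band ratio.

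Treat the extracts with DNase, requantify the RNA and run a no-reverse-transcriptase control for each sample. Interpret the 350 bp band as retention only when that control is blank.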